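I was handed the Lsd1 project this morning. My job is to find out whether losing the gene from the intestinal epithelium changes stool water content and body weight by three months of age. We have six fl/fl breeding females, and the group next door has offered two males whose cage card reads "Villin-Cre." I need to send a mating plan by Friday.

First I need the stock number. Tg(Vil1-cre)20Syr leaves sizeable LSD1-positive patches, which could keep my mice looking well and conceal diarrhea or slow growth. Unless those males are JAX 021504, I'll order that line.

Before scaling up, I'll stain Swiss rolls of all three small-bowel segments and colon from several knockouts, since PCR cannot prove complete deletion. Stroma should stain for LSD1, while the fraction of positive crypts should be almost zero. Recurring patches mean changing drivers. Labs disagree about this effect, so I'll check it against my own sections and weights.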